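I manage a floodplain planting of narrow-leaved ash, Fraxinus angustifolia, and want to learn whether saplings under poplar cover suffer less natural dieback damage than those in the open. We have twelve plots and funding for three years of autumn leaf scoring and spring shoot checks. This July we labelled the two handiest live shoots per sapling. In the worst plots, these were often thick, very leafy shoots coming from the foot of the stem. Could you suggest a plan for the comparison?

Separate the very vigorous shoots from ordinary branch shoots before comparing any plots. In common ash, shoots with more than 20 leaves, usually collar sprouts, can have much less necrosis and mortality even on badly diseased trees. Your worst plots hold the most sprouts, so pooling could hide or reverse a difference associated with cover. If half a plot's labels are on sprouts that survive, its apparent mortality is halved.

The evidence is modest even for common ash, so you will need to test the pattern in your species.

1. Go back now and label the terminal shoots of two reachable branches on each sapling. Keep the sprout labels as a separate series. Note shoot origin, crown dieback and overhead cover, and tally trees with no live branches.
2. Each September, record total leaves, necrotic leaves and leaf scars. Count whole compound leaves.
3. Each spring, record survival. A shoot killed by girdling beneath its annual growth counts as missing, because its own leaves may not have admitted the fungus.
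4. Move labels from dead shoots to ordinary branch shoots, and from dead saplings to symptomatic ones. Otherwise the sample will gradually fill with sprouts and tolerant trees.
5. Within plots and years, chart necrosis and death against leaf number and origin. Begin with the 20-leaf boundary and adjust it if your species warrants that. If vigorous shoots prove rare, exclude them and report their number.
6. Fit two linked binomial models to ordinary shoots, each with random effects for tree and plot-by-year. Regress logit necrosis probability on cover and crown status. Regress logit mortality probability on cover, crown status, necrosis probability and defoliation.
7. Add the vigorous shoots back and report how the cover estimates change. Should none of n sprouts die, give about 3/n as the upper 95% limit, noting that clustering raises it.

Your result will describe damage under poplars. To compare inoculum production, you would need to overwinter fallen rachises, incubate them moist and score apothecia.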